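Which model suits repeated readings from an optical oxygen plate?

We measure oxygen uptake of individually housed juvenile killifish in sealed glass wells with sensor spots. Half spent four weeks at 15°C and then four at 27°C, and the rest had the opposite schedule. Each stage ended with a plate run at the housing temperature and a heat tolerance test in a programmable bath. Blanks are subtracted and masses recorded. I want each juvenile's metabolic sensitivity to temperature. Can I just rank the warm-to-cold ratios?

Rank them within each schedule. Juveniles that began at 27°C may still have reduced oxygen uptake at 15°C, because the effects of warm housing and heat testing can outlast a month of cooling. Starting cold seems to have no comparable influence on warm readings. One group therefore gets smaller denominators and larger ratios. Blanks cannot correct something that resides in the fish, and averaging opposite schedules leaves half the bias.

Use `log(uptake) ~ temperature * order + log(mass) + (1 | fish)`, adding sex if known. Skip individual slopes unless you have replicate runs. Extract the difference between schedules at each temperature, with its confidence interval. A deficit among warm starters at 15°C alone points to carryover, in which case the first stage should supply your average temperature effect.

Calculate log2(warm/cold) from mass-corrected rates, and make sure any conclusion holds in both groups.

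The evidence is narrow, and the cause could be slow acclimation or heat hardening. To separate those, let some future warm starters skip the warm tolerance test. If you only need rankings, start the whole next cohort cold.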